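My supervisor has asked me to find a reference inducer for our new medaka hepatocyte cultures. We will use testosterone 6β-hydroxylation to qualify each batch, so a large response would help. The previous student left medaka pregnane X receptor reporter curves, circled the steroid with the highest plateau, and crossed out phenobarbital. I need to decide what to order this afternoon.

I will order both. Zebrafish lack the constitutive androstane receptor, yet their hepatocytes can reach roughly twofold higher activity with millimolar phenobarbital than with androstanol, reversing the reporter order. Steroid metabolism might explain this, but the evidence is slight and medaka could differ.

I will therefore borrow only the concentration ranges from those curves, extending phenobarbital to about 3 mM. After 48 hours, I will compare enzyme plateaus in healthy cultures against vehicle and adopt the higher one. Replenishing the steroid in extra wells will help show whether depletion holds it back.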